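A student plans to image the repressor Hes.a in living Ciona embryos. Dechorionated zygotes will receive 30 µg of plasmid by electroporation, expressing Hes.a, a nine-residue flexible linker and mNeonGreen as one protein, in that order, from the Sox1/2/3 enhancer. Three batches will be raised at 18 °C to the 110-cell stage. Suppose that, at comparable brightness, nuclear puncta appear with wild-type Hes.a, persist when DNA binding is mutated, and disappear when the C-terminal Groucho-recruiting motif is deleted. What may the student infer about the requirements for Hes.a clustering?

A punctum is simply a place where mNeonGreen is more concentrated than in the surrounding nucleoplasm, so I would first ask whether the tag or overexpression could produce one without any specific clustering by Hes.a. If so, the deletion construct should form puncta too, since it has the same tag and linker at comparable brightness. Its diffuse signal argues strongly against that, provided the brightness comparison is between nuclei.

Spots could also arise from protein binding to concentrated DNA sites, including accumulations of electroporated plasmid. Those should largely vanish with the DNA-binding mutation and survive loss of the Groucho motif, which is the opposite of your pattern. Endogenous Hes.a might tether some mutant protein, but a dimer with one defective basic region generally binds DNA poorly, so that is unlikely to account for well-preserved puncta.

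The tag's position deserves a thought, because the WRPW-type motif normally lies at the extreme C-terminus and here has a linker and fluorescent protein after it. That could weaken Groucho binding. However, if the fusion had disabled the motif, the wild-type and deletion constructs should look alike. Their clear difference shows that the motif still contributes in this fusion, even if its activity isn't fully native.

The student can reasonably infer that, in these embryos at the 110-cell stage and at this expression level, visible Hes.a clustering requires the Groucho-recruiting motif but not the protein's own DNA-binding activity, assuming the mutation disables binding as intended. Groucho recruitment is the likeliest explanation, although establishing Groucho's involvement would take colocalisation and perturbation of Groucho itself. The images alone don't show that the puncta are liquid, that they are sites of repression, or that endogenous Hes.a forms clusters of the same size.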